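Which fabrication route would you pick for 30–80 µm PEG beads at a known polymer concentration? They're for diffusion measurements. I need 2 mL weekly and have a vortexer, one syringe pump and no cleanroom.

I'd vortex a water-in-oil emulsion, photocure it and sieve the beads. The PEG stays in the droplets at essentially the concentration you pipetted, and 2 mL is an afternoon's work. I'd avoid PEG/dextran emulsions here, because they need their own calibration. Water redistributes between the phases and vortexing seems to partly remix them, so even a phase diagram won't reliably give the bead concentration.

Start with 10% w/v total polymer, using four-arm PEG-norbornene and PEG-dithiol at equal thiol and ene, plus 0.1% LAP in PBS. PEG diacrylate is cheaper, but needs nitrogen-purged oil because oxygen inhibits its cure. Add 1 mL of precursor to 5 to 10 mL of light mineral oil with 2% Span 80 and vortex for 20 to 30 seconds. Check a drop under the microscope and adjust the speed to get roughly 25 to 60 µm, allowing for swelling. Cure immediately in a shallow, covered dish at 365 nm and about 10 mW/cm² for five minutes.

Spin at 2,000 g for five minutes, then wash twice with hexane, once with isopropanol, three times with 0.1% Tween 20 and finally with plain buffer. Swell overnight before collecting the fraction between 30 and 80 µm nylon meshes. Begin with about 4 mL of precursor a week until you know your yield.

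The concentration that matters for diffusion is the swollen one. Cast a slab from each precursor batch and measure its swollen and dry masses, correcting for buffer salt. That is more reliable than weighing a bead pellet, which holds water between the beads. Check once that a fluorescent dextran partitions similarly into beads and slab, to confirm that they cured alike.

Sieved beads are fine for FRAP or single-bead imaging, where you can measure each radius. For bulk uptake or release, size spread matters more, because diffusion time scales with radius squared. In that case, take a narrower sieve cut or buy a step-emulsification chip, which gives uniform beads and can run from one pump if it empties into an oil reservoir, though batches may take hours.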